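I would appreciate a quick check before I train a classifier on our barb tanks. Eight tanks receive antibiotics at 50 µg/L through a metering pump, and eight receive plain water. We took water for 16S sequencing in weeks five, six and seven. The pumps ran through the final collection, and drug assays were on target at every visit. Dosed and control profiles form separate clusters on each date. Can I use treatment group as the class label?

Yes, label the dosed tanks disturbed and the controls undisturbed. Treatment labels become misleading when water is collected early in a low-dose exposure, before a shift is clear, or after washout, when it can fade despite altered fish skin. Your pumps ran through every collection, sampling began well into exposure, and the groups separate on each date, so neither concern applies.

Use all three weeks, bring the samples to equal read depth and train as usual. Keep each tank's samples together during cross-validation, and report performance as detection of established, ongoing exposure.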